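Two extra bands on a PCR gel look like two new splice variants, but they may have been made in the tube. The annealing step that pairs primers with templates also pairs long product strands with short ones, forming looped hybrids. Amplifying the two purified products together tests for this. A step designed for one partner can accept another.

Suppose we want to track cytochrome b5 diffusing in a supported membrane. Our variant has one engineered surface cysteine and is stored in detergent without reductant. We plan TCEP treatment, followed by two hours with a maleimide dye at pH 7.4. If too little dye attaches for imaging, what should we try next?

The tempting answer, more dye for longer, pushes a step that has alternative partners. Such pushing favours unintended products, particularly if the intended partner is unavailable. Here lysines are the wrong strand, and brighter protein is the misleading band. We could end up tracking dye-coated dimers and reporting their motion as the monomer's. Unlike mispaired DNA, these products are covalent and cannot be melted apart, so they must be prevented.

Revisit the reduction. An engineered cysteine on b5 can form a disulfide dimer that, for unknown reasons, resists TCEP. Treat an aliquot with 10 mM DTT for 30 minutes and compare it with untreated protein on a nonreducing gel, adjusting until essentially only monomer remains. Reduce the batch that way, desalt thoroughly because DTT consumes maleimide, and label at once with fivefold dye for two hours. Even a successful binding assay cannot exclude labeled lysines, so finish with a tryptic peptide map, which should show dye on the cysteine alone.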